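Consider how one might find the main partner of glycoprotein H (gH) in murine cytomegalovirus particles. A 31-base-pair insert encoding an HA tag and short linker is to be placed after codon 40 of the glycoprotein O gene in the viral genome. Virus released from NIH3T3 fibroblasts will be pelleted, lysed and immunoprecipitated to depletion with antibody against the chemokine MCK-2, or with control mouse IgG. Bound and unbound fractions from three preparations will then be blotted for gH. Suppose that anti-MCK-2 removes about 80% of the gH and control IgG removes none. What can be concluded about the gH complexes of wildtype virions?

The obvious reading is that about 80% of virion gH is bound to MCK-2, making it the main alternative to gO as a partner for gH/gL. The clean IgG control supports a specific precipitation, and depletion makes the fraction meaningful.

Extending this to wildtype requires that the tag leave gO working. A small in-frame tag often does, but 31 base pairs is ten codons plus one base. This insert shifts the reading frame after codon 40, so nearly all of gO is lost and translation will end at a premature stop. The virus as designed is effectively a gO knockout.

That bears directly on the measurement, because gO and MCK-2 form alternative complexes with gH/gL. Without gO, the gH/gL/gO complex disappears and the MCK-2 share of the remaining gH rises. The virus can still spread using MCK-2, although it will probably release much less infectious virus, so recovering particles would not show that the tag was harmless. All three preparations would share the defect.

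The 80% figure therefore describes gO-deficient particles and cannot identify the main partner in wildtype, where gO could well predominate. Repeat the depletion with untagged wildtype virus, since neither the MCK-2 antibody nor the gH blot needs the tag. To measure the gO share too, use an in-frame insert of 30 or 33 base pairs and confirm full-length tagged gO and normal growth.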